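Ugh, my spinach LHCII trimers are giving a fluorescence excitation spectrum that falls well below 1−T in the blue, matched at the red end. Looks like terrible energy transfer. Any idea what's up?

My bet is the excitation correction rather than your trimers. Intact LHCII transfers energy from chlorophyll b to a at nearly 100% and from carotenoids at roughly 80 to 90%, so expect only a modest shortfall around 470 to 510 nm. Check the chlorophyll a Soret band near 435 nm: if that is low too, poor transfer is an unlikely explanation.

I'd work through these in order:

- The excitation spectrum may be badly corrected. Record signal divided by reference and apply the excitation correction file, since the reference detector has its own wavelength response. Then run dilute chlorophyll a in acetone or ethanol, whose excitation spectrum should match its 1−T. If it shows the same deficit, use the ratio of the two curves as your correction.
- The sample may be too concentrated. In right angle geometry, strongly absorbed blue light is attenuated before it reaches the viewed volume. Keep absorbance at or below about 0.05 at the Soret peak in a 1 cm cell, and check that a twofold dilution leaves the shape unchanged. Calculate 1−T for that same dilution.
- Scattering may be inflating 1−T. Look for a nonzero baseline at 750 nm and a gap that widens smoothly toward the blue. Spin for 10 minutes at about 20,000 g and dilute into buffer containing about 0.03% dodecyl maltoside, because dropping below the critical micelle concentration aggregates the trimers.
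- Some pigment may really be uncoupled. Compare emission after excitation at 440 and 475 nm. The shapes should match, peaking near 680 nm, while a shoulder at 655 to 660 nm reveals uncoupled chlorophyll b. Free carotenoid is essentially nonfluorescent and just deepens the deficit at 450 to 500 nm. Either calls for a fresh sucrose gradient or gel filtration.

For the rerun, detect at 735 to 740 nm through a long pass filter, so you can scan the whole red band without picking up scattered excitation light.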